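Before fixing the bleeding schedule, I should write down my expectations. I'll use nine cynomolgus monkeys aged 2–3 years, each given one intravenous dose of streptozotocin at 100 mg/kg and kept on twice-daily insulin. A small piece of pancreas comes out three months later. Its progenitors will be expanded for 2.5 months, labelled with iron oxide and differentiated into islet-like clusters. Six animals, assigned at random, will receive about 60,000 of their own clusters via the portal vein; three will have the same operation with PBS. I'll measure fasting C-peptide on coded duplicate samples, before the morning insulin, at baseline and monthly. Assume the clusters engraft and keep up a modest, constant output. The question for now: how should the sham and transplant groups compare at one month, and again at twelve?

I expect the transplant group to have higher fasting C-peptide than the shams at one month, and by about the same margin at twelve. The shams should stay near their very low diabetic baseline. Recipients should step up to a modest plateau, probably well below normal, and will probably still need insulin.

Could the monkeys' own islets recover over a year and supply C-peptide that I would credit to the graft? Streptozotocin at 100 mg/kg normally destroys most beta cells in this species, and primates have little capacity to replace them. By transplantation, about five and a half months will have passed, so any early recovery from sublethal injury should already be in the baseline. The randomised shams also share the drug, biopsy, operation and insulin treatment. Slow regeneration would lift both groups, and would have to favour the recipients substantially to imitate a graft. It is too unlikely an explanation to change my prediction.

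Injected insulin contains no C-peptide, and sampling before the morning dose keeps conditions comparable. With constant graft output, there is no reason for the gap to widen or close, apart from variation in fasting glucose and assay noise.

I'll keep the baseline and monthly bleeds, plot every animal, and compare changes from baseline between groups. The expected picture is two roughly flat lines from month one onwards, with the transplant line above the sham line.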